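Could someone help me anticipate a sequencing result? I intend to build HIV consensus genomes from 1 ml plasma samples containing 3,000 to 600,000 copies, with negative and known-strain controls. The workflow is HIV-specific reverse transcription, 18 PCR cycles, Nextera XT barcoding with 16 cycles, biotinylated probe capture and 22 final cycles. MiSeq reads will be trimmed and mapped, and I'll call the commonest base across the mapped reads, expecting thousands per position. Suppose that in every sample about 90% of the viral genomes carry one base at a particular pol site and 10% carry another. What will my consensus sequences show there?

Let's trace where the votes come from. We have 56 PCR cycles in total, so thousands of reads may represent far fewer original genomes. Could copies of a few minority templates win the count?

Our worst case starts with 3,000 copies. If roughly 1–10% survive extraction, reverse transcription and library preparation at this site, we have 30–300 independent templates. With 30, we expect 27 majority and three minority molecules, and the chance of drawing at least half minority is below one in a million. Uneven amplification reduces the effective number, but even with ten equally weighted templates, that chance is only about 0.2%. We would need to collapse to a handful of molecules for reversals to become appreciable, and the higher-titre samples have a much larger margin. Duplicates therefore make the measured percentage less precise than the depth suggests, while rarely changing the winner.

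Could we systematically favour the minority base? It would need a ninefold overall advantage just to draw level. A single mismatch has little effect on a long capture probe. A mismatch at a primer's 3′ end could matter more, but nothing places our site there, and a base within an amplified insert has no comparable influence.

We should see the 90% base at that site in essentially every consensus, including those from the low-copy samples. The 10% base will appear in the underlying reads, at a noisier frequency when input is low, but it will be absent from the consensus sequences.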